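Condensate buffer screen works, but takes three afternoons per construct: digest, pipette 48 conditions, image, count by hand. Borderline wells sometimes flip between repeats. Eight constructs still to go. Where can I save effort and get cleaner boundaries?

Replace the full grid with a coarse pass of about 12 conditions, then add 8 to 12 around each construct's boundary. Your existing results show where to look, and wells far from the boundary tell you little.

Make the buffers once as 2× stocks in a deep-well block and dispense by multichannel into a passivated 384-well glass-bottom plate. Do one digest per construct, under conditions where it stays soluble if possible, check it on a gel and add the protein last. You can then run several constructs per afternoon alongside one reference.

Automate imaging at three or four fixed positions per well, and use a Fiji or CellProfiler batch analysis to measure droplet area fraction. This is steadier than counts, which fall as droplets fuse. Validate one set of settings on images you've already scored.

Some flipping is normal because nucleation near a boundary is variable. Seal the plate, fix the temperature and time before imaging, and run triplicates only there, reporting mixed outcomes as a transition zone. Weakly interacting constructs can take many hours to condense, so reimage the coarse plates the next morning. If clear wells have gained round droplets, score all constructs at one later time, once the boundaries stop moving.

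For the cleanest comparison, or if you lack an automated stage, pellet the condensates in three or four key buffers and measure the protein left in the supernatant, by gel if tag and protease are present. Once that value is stable over time, each tube gives you a saturation concentration directly.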